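An unboiled tube of mutant bacterial spores can already yield liquid that absorbs strongly in the ultraviolet. That matters because absorbance after boiling is used to estimate dipicolinic acid. Against plain buffer, unidentified absorbers make a nearly empty mutant seem normal. A blank lacking the specimen cannot reveal what the specimen adds.

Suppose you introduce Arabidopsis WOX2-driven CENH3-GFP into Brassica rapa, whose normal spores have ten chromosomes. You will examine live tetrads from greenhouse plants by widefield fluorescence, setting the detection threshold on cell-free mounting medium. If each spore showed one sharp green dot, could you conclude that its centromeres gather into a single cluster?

Once again the blank omits the biological material, so anything that material emits will be credited to the target.

| Bacterial assay | Tetrad imaging |
|---|---|
| Dipicolinic acid | Labelled centromeres |
| Unidentified absorbers | Possible native fluorescence |
| Buffer | Mounting medium |
| Defect looks normal | Unlabelled spore looks labelled |

Clustering would not follow, since the dot might contain no GFP. In Arabidopsis, meiocytes, tetrads and young microspores can show one autofluorescent dot, lost at the mid-uninucleate stage, and WOX2 labelling arrives only afterwards. Results vary among laboratories, and for Brassica this is a suspicion to test.

An unboiled aliquot has no direct equivalent here, so use nontransgenic plants. Image their buds and reporter buds, from meiosis onward, with the same settings. A matching dot in control tetrads would undermine the clustering claim. To count centromeres, find a stage with no control dot and distinct reporter dots. Start with the Arabidopsis window: vacuolate, late uninucleate spores, with WOX2 signal in one decondensed nucleus.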